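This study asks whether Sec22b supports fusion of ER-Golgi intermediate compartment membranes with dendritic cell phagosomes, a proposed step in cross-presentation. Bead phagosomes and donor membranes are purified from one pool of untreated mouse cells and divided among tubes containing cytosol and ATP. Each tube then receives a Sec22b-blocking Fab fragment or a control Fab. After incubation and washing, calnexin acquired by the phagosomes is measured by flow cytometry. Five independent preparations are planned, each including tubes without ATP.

The primary outcome will be ATP-dependent calnexin acquisition. We will gate on single beads, record median fluorescence, and subtract the value for the matching tube without ATP. Technical replicates will be averaged. Blocking and control Fab will then be compared within each preparation, and we will report the mean paired difference with its 95% confidence interval.

We considered whether storage endosome imaging is required. It matters when Sec22b is silenced in living dendritic cells, which can lose their IRAP/syntaxin 6 compartment despite normal ER and lysosome staining. Because IRAP deficiency independently accelerates maturation and lowers cross-presentation, such experiments can exaggerate the role of ER delivery. Here, all tubes receive the same material from untreated cells, and Sec22b is blocked only after purification. The groups cannot differ in the endosomes their source cells contained, so per-cell marker measurements will not be included.

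A consistent reduction with the blocking Fab will be read as evidence that Sec22b supports membrane delivery in this reconstituted system. Conclusions will be confined to that step.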